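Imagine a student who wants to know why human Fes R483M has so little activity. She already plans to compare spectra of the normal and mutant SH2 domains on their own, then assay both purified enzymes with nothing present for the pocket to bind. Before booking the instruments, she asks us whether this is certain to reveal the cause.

No, although her plan is right. R483M abolishes phosphotyrosine binding, and it also moves signals on the isolated domain's kinase-activating surface. Mapping ligand-free HSQC differences will show her that, but whether those shifts harm catalysis remains open. Her rates answer a narrower question: is anything wrong besides binding? She needs equal enzyme amounts, matched activation-loop phosphorylation and a short unprimed substrate. A slower mutant then points to a binding-independent defect, without locating it. Tell her to go ahead and, given that result, try another pocket substitution.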